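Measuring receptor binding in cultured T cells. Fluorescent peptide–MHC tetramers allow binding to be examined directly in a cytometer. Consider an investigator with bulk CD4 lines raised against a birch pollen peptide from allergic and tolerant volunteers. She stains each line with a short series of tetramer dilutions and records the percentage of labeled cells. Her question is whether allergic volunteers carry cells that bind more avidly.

Half-maximal staining reflects the majority of specific cells and can miss rare, avid clones, which stay labeled after the rest fade. She should therefore dilute about five logs below the midpoint and compare groups by the lowest concentration staining at least twice as many cells as a control tetramer, fixing this rule in advance. More abundant specific cells also lower that endpoint, so control staining must be comparable and the tail must persist when expressed as a fraction of maximal staining. The approach has had little validation, which makes repeat titrations advisable.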